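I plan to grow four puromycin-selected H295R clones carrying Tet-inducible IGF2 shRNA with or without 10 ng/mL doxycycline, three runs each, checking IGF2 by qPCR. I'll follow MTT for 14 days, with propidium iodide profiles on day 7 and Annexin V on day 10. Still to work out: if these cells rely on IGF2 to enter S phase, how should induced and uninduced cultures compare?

If I imagine this giving the wrong answer despite a convincing qPCR, I first suspect doxycycline, because the uninduced cultures never see it. It can inhibit mitochondrial translation, slow growth and alter MTT reduction, and all four clones would agree. But those effects generally need around a microgram per millilitre or more. At 10 ng/mL, roughly 20 nM, the dose is about a hundredfold lower, so appreciable arrest or apoptosis is unlikely even over 14 days. Parental cells given doxycycline would confirm that cheaply.

Next I think about a false negative, since qPCR cannot see how much receptor stimulation remains. H295R cells secrete abundant IGF2, and their usual medium contains serum components and insulin, which can stimulate the same pathways. These would have to replace nearly all the lost signal to hide the phenotype. If the cells really rely on their own IGF2 in this medium, I expect at most a softened or delayed effect. I would measure secreted IGF2 and reduce the insulin before trusting a null result.

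A shared hairpin could also have an off-target effect in every clone. That is less likely than the intended effect under this premise, though rescue with added IGF2 would strengthen the attribution.

So, with doxycycline refreshed every two or three days and controls kept below confluence, I expect induced cultures to show much lower IGF2 mRNA and a flatter MTT curve. The gap should emerge after several days and widen through the second week, because existing protein must clear and these cells divide slowly. On day 7, propidium iodide should show more cells in G0/G1 and fewer in S phase, which is the most direct evidence for impaired entry. Annexin V will probably rise by day 10 if IGF2 also supports survival, but unchanged staining would still fit a G1 block.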